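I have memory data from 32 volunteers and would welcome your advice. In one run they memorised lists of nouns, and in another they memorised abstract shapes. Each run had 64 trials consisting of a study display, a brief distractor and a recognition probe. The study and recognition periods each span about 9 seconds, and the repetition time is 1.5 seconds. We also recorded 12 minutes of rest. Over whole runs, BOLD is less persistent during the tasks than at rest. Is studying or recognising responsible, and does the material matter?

You can compare the phases by joining their segments and applying detrended fluctuation analysis, but the resulting Hurst exponents will not be shares of the whole-run value. Joining short task segments generally raises H, often by a few tenths, and brings it close to that of segmented rest. Both phases could therefore look more restful than the run they came from through processing alone. Compare only series that have been cut alike.

1. In every region, take six volumes from each study onset and join them in trial order, giving 384 points. Do this for recognition too, keeping nouns and shapes apart.
2. Cut rest into six-volume pieces, shuffle them and join 64.
3. Demean each series and sum it cumulatively. Remove a quadratic trend within windows of size s, then calculate the root-mean-square residual, F(s).
4. Average F(s) across sessions for each region and condition. H is the slope of log F against log s over small scales that are straight in every condition.
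5. Within each region, compare study with recognition, nouns with shapes, and each with segmented rest. A whole-brain mean can be almost unchanged while individual regions differ substantially. Test the effect of material separately in each phase.
6. Shuffle individual time points and confirm that H falls to about 0.5. Shuffling whole pieces may leave it high. Check that the spectral exponent is roughly 2H − 1, allowing for distortion by nonstationarity.

The reason for the rise is unsettled, and strongly engaged regions may not show it, so measure it in your runs. Two untested but sensible controls are to refit the intact runs over the same small scales and to cut rest at your actual trial times.

Report H as a comparative index of short-scale structure. Nine-second pieces cannot demonstrate long-range memory, and they may include responses to your distractor.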